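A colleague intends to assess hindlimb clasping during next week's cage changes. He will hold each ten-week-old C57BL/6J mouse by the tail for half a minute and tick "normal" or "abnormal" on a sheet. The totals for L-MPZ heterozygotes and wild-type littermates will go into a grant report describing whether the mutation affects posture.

Film six minutes of suspension per mouse, with ethical clearance and a stop rule for distress. These heterozygotes usually take minutes to bring their hindlimbs together, so his sheet would probably read "normal" throughout.

A blinded scorer should measure the angle between the legs at 1–2 and 4–5 minutes, with the later genotype comparison as the main result. The report can call motor impairment the likely cause of late closure, while acknowledging that mutants may simply hang more passively. He should corroborate any late difference with nerve conduction and rotarod before submitting.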